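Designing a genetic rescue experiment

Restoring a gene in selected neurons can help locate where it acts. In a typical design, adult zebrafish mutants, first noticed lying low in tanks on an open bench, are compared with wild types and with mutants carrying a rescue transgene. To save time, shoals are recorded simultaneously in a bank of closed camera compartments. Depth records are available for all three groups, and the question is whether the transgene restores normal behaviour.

Rescue can be judged only where the unrescued mutant differs from wild type. Closed compartments may themselves abolish bottom-dwelling, making an ineffective transgene appear to yield normal fish. Wild-type records will not necessarily betray the problem, as these animals can hold similar depths with or without cover.

Cross all three genotypes with two environments. One is an uncovered, clear tank in the centre of the room. The other is the same tank, equally filled and similarly lit, within black walls and a lid. Retain both, because some mutants show a surface preference only inside.

Counterbalance the order. Let each shoal of ten settle for five minutes, take ten minutes of side-view video, and average its occupancy of each vertical third. The shoal is the unit of analysis.

Within each environment, estimate each mutant group's difference from wild type, then subtract the enclosed difference from the exposed one. Wherever the defect appears, compare transgenic and unrescued mutants directly.

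How widely such masking occurs is unknown. Watching home tanks in covered and exposed positions provides a simple additional check.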